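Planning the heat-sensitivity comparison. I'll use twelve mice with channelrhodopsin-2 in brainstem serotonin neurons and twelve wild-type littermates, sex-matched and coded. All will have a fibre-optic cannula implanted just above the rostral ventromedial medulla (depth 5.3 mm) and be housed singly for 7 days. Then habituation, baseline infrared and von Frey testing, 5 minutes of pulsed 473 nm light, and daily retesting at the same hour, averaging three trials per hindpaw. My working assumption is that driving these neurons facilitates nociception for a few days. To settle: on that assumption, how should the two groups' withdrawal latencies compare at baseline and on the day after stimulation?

Before illumination, channelrhodopsin should be essentially inactive, so genotype alone gives no reason to expect different latencies. The cannula does sit close to a region that sets pain sensitivity, and local injury or inflammation could shift thresholds. To distort this comparison, though, that shift would have to differ between genotypes. Both groups get the same implant, recovery time and single housing, and baseline is measured a week after surgery, when acute postoperative sensitivity should have largely subsided. Any remaining effect is shared and is included in each mouse's own baseline, so it does not change the prediction.

Both groups also receive the same light, but only the transgenic mice have a channel through which it can drive serotonin neurons. If that activity facilitates nociception for a few days, the same infrared stimulus should provoke an earlier withdrawal the following day. I will average the trials to one value per mouse per session and test the genotype-by-time interaction, with twelve animals per group. The assumption predicts the direction of the change but not its size.

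Withdrawal latencies should therefore be similar in the two groups at baseline. On the day after stimulation, the channelrhodopsin mice should have shorter latencies than both their own baseline and their wild-type littermates, which should remain about where they started.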